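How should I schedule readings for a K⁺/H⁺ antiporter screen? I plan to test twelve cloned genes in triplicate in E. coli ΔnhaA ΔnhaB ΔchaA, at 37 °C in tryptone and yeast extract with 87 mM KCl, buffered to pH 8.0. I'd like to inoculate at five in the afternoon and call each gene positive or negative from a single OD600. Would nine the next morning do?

Before choosing a time, ask whether your negatives will be negative. A single endpoint pools every process that contributes to it, so deleting one may leave the result largely intact. Cell biologists meet this when two proteases trim the surface protein annexin A2 to almost identical fragments. Block either one and a fragment still appears, as though that enzyme did nothing.

In your tubes, the other contributor is the host's own alkali tolerance, which added potassium improves, probably via transporters such as MdtM. With 87 mM KCl, empty-vector cells grow at pH 8.0. You could credit inactive clones with that growth, or dismiss active ones as little better than background. Triplicates won't restore a yes/no distinction, and pH 8.5 can cost you real positives.

Drop the KCl, hold pH 8.0 with 100 mM HEPES–Tris, and add no NaCl, KOH or NaOH. Then book the reader for five the next afternoon, a full 24 hours after inoculating at 1%. Rescued cells can lag about 12 hours under sodium stress, so morning may be too early here as well. Leave room for empty vector and a Na⁺(Li⁺)-only antiporter, which must both fail, a known K⁺/H⁺ antiporter, which must rescue, and a pH 7.0 set in which everything grows.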